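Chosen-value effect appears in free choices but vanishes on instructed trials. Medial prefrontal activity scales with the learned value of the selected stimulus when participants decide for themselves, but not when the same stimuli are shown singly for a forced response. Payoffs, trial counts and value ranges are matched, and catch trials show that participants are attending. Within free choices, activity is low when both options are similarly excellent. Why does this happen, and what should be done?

The region is most likely tracking how much better the chosen option is than the alternative, or the confidence this produces. Two excellent options give a high chosen value but a small difference, and a lone stimulus offers nothing to compare. Chosen value probably looks effective in free choices because it correlates with that difference.

Decision confidence fits just as well, since it rises with chosen value, is low for near ties and is uniformly high on forced trials. Time on task comes third, since medial prefrontal cortex often deactivates more during slow, difficult decisions.

Refit the free choices with chosen and unchosen value as separate modulators, on a common scale and with orthogonalisation off. Comparison predicts a positive chosen weight and a similarly sized negative unchosen weight. Then add reaction time to see whether the effect survives. Test the free versus instructed slope difference directly too, because significance in only one condition does not establish a difference.

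Confidence predicts much the same weights, and reaction time cannot stand in for it, so separating it will probably take a new experiment. Vary value sum and difference independently, and collect a confidence rating after every free choice, before feedback. Let confidence compete with the value terms in one GLM, all z-scored and unorthogonalised, and claim value coding beyond confidence only if value survives. Both signals may coexist. Also include instructed trials showing both stimuli with one marked for selection. A difference effect on those trials would favour automatic comparison, while its absence would suggest that deciding matters. Until then, describe the result as a choice-dependent signal consistent with either relative value or confidence.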